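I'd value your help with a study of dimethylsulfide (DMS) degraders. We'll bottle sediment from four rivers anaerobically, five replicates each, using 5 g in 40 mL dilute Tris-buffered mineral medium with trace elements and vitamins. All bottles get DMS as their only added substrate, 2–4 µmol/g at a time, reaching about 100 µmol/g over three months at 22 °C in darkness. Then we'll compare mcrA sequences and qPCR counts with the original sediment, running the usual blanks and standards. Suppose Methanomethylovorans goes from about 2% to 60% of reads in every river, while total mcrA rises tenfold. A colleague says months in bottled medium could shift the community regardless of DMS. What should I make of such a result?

Your colleague is right that bottling changes communities, so the question is whether it could produce a change this large and specific. Going from 2% to 60% while total mcrA rises tenfold means roughly a 300-fold increase in Methanomethylovorans. The death of competitors cannot explain that, and growth needs a substrate.

Enrichment logic works most cleanly in defined cultures, where the added compound is the only food, whereas sediment brings its own organic matter. However, its decay mainly feeds methanogens through acetate and hydrogen, while Methanomethylovorans specializes in methyl compounds, including DMS. Native methanol and methylamines would have to rival your roughly 500 µmol of DMS per bottle, which is unlikely. That dose could yield about 750 µmol of methane and, roughly, billions of cells, enough to account for substantial enrichment.

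The medium is also assumed to supply no food. Tris is an amine, but it lacks the N-methyl groups these methanogens use, so it is not a plausible alternative substrate. Dilute medium at 22 °C may favour some freshwater DMS users over others, but cannot itself power their growth.

I would read the result as strong evidence of DMS-driven growth of Methanomethylovorans, making it the likely main methanogenic DMS degrader in your bottles from all four rivers. DMS-free bottles would measure the background shift, and methane approaching 1.5 moles per mole of DMS consumed would strengthen the link, but I would expect both to confirm your reading. Its share of DMS turnover at natural river concentrations remains a separate question.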